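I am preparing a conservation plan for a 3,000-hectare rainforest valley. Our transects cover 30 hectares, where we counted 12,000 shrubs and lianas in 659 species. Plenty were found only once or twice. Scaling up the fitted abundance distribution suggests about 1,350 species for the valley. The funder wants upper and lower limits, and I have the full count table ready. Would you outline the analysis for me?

The priority is an interval that reflects your 1% coverage. Fisher's classical variance saturates at α ln 2, where α is logseries diversity. It would give you about ±20 species, roughly a quarter of the proper margin.

1. Check your table against a logseries with a chi-squared test.

2. With s = 659 and n = 12,000, solve s = α ln(1 + n/α) to get α ≈ 150. Using a = 30 and A = 3,000, find ω = aα/n and S = α ln(1 + A/ω).

3. Calculate Var(S) ≈ U + (U/α − X + x)² × α/(s/α − x), taking U = S − s, x = a/(a + ω) and X = A/(A + ω). This gives a standard error near 40 and 95% limits of roughly 1,270 to 1,430.

4. Resist checking those limits against nonparametric estimators, which supply lower bounds and may fall far short.

5. Tell the funder that the range holds only if the whole valley follows a logseries. It omits clumping, and your projection goes well beyond the doubling of area validated in the field.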